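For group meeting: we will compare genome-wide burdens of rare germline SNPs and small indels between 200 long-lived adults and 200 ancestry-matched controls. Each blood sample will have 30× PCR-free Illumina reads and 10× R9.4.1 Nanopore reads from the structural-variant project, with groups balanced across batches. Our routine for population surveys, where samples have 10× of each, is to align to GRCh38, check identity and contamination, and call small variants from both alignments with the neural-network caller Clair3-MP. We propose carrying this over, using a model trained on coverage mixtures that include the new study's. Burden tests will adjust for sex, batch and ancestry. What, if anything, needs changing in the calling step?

The case for carrying the routine over is that two read sets should give better calls than one. At 10× Illumina coverage, that is persuasive. A heterozygous site averages five alternate reads and has two or fewer about 12% of the time, so Nanopore reads supply missing evidence.

A mismatch between training and study coverage would be a concern, but the proposed model covers it. Identity and contamination are checked, while matching and balanced batches limit spurious group differences.

What remains is whether the second platform still helps. At 30×, a heterozygous site averages fifteen alternate reads, and sampling failures almost vanish in mappable sequence. PCR-free libraries also give clean indel evidence. The added 10× of R9.4.1 reads brings systematic errors, especially homopolymer indels. It may rescue variants where short reads map poorly, but those calls would rest on thin, noisy coverage. A well-trained network may learn to discount misleading reads, yet training at the right depth does not establish that it beats Illumina alone.

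The pipeline would produce plausible calls and pass the listed checks whether the Nanopore reads helped, did nothing or did modest harm. That matters for this endpoint, because rare variants are a small fraction of each genome's calls, and sporadic errors fall disproportionately among them. Balancing spreads those errors across groups, but they can still add noise and obscure a small burden difference. Harm has not been demonstrated here, but the main reason for combining platforms has gone, and the stated aim does not depend on difficult regions.

I would therefore change the calling step. Call SNPs and small indels from the 30× Illumina reads alone with an established short-read caller, genotype all 400 samples jointly, and count burdens over regions callable in both groups. Keep the Nanopore reads for structural variants.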